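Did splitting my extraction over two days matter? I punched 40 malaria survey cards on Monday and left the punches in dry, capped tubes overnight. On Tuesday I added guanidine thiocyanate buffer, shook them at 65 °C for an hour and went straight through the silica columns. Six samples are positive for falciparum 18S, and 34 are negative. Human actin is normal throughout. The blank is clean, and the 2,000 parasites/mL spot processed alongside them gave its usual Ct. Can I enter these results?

Yes, you can enter them. An overnight pause is a concern when the spots spend it in guanidine thiocyanate at 65 °C. Under those conditions, scarce Plasmodium DNA can become undetectable while human DNA recovery improves, so actin gives false reassurance.

Your punches spent the night dry. They had only an hour in hot buffer and were purified immediately, so that long exposure never happened. Leaving spots dry is the right way to break up the work. Your weak positive also went through the same handling and came out as usual, which is direct evidence that the batch recovered parasite DNA.

Read the plate as you normally would. Check that the six positives have proper amplification curves and meet your established cutoff, then record them as detected. Record the other 34 as not detected, with the assay's usual detection limit. Apply your normal repeat rule to any borderline wells. The Monday punching gives you no reason to re-extract anything or to change your protocol.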